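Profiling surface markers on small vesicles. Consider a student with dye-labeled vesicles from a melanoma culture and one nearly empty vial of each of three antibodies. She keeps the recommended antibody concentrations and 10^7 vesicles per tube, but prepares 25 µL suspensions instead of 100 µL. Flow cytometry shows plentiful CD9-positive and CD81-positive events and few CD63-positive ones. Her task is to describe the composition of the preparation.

Reaction size is part of this measurement. Quartering the volume can reduce the apparent CD63-positive share to about a quarter without disturbing CD9 or CD81. Good staining of those two therefore cannot vouch for CD63. Nor can an apparent antibody surplus, since a doubled concentration may bring no recovery. The mechanism remains uncertain because a larger reaction both spreads the vesicles out and provides more antibody for each one.

The student should restain for CD63 at 10 µg/mL in 100 µL, which takes 1,000 ng of antibody. Reasonable starting points for CD81 and CD9 are 5 and 2.5 µg/mL, respectively, in 25 µL. She should then test every antibody at both volumes, spanning 2.5–20 µg/mL and 2.5–10 million vesicles, with an isotype for every dose. The right working condition is the cheapest one whose percentage positive cannot be improved by more liquid, fewer vesicles or more antibody. Fluorescence intensity should not decide the choice.

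These starting points rest on one cell line and one antibody per marker. Even 100 µL may leave some CD63 unlabeled.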